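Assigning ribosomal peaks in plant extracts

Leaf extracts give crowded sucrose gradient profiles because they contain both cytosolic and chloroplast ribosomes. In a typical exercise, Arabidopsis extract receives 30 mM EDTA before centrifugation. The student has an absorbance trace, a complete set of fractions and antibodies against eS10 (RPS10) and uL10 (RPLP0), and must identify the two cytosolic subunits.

Identify them first by extracting RNA from each fraction and locating 18S and 25S rRNA, the plant counterpart of 28S. Antibodies alone can mislead because magnesium withdrawal dislodges some ribosomal proteins. In human extracts given this treatment, eS10 seems to move wholly to the light fractions, away from 18S, while uL10 moves in part. Whether plants share this pattern must be tested. Blot treated and untreated gradients from the loading zone downward, and accept only markers that accompany their own rRNA.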